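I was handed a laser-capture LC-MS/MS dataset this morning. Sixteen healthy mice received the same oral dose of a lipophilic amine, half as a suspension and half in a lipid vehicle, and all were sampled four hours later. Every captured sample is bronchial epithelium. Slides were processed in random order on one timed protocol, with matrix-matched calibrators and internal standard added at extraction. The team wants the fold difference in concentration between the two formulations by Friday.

A lipophilic amine measured by laser capture makes me think about recovery. Drug can go missing during sectioning and dissection, or remain bound, without the internal standard showing it. That distorts a comparison when its two sides are different tissues, each returning its own fraction. For epithelium against alveolar tissue, I would want recovery evidence from homogenates of the same mice before ranking anything.

Here, though, both sides are bronchial epithelium from healthy animals, handled identically. The same recovery factor f multiplies both groups, and (f × lipid) / (f × suspension) is simply lipid / suspension. Scaling to homogenates would leave the answer unchanged, so I will do the ordinary analysis.

1. I will check that the calibration, blanks, and quality controls meet the acceptance criteria, and that the samples fall within the quantifiable range.

2. I will confirm that amounts were normalized to captured volume, meaning area times section thickness, in the same way throughout.

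3. I will average any replicate captures within each mouse, since the animal is the experimental unit. That leaves eight values per formulation.

4. I will take natural logarithms and plot the individual mice by group, checking any odd point against the bench record.

5. I will subtract the suspension group's mean log concentration from the lipid group's and calculate a Welch 95% confidence interval. Exponentiating the difference and its limits gives the geometric mean ratio and its interval.

6. I will report that ratio as the formulation effect in bronchial epithelium at four hours, without extending it to total exposure over time.

The methods paragraph will say that concentrations are unscaled and that their absolute values may be low. That does not affect the fold difference the team asked for. I need no additional tissue work, and I can start on the spreadsheet now.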